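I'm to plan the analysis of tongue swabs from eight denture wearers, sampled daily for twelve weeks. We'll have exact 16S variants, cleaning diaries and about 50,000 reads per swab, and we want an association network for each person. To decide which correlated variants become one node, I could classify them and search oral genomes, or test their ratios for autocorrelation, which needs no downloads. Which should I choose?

The second option is attractively self-contained, but it judges what things are from how they fluctuate. A common influence can lock separate things together. A changing blend of similar things can make their components appear to come apart. More samples would sharpen either pattern without explaining it.

In these mouths, two species might keep pace because they occupy the same crevices or exchange nutrients. I'd fuse them, losing a node and perhaps the strongest real edge. Strains carrying two gene copies in different proportions might replace each other gradually. I'd split those copies, gaining a false node and a false edge. Those explanations are only probable, but the test can mislead in both directions.

I'll take the genome route, since a memoryless ratio can't prove a shared cell and a ratio with memory can't rule one out. Correlation within each host, in counts and proportions, will supply candidates. I'll classify both sequences, then record their best full-length matches in genomes of both taxa and close relatives.

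Tight partners present exactly at separate loci in one genome become one node, checked against its copy ratio and for samples where one is abundant alone. Partners matching different taxa, with cross-matches far outside the roughly 1% spread among copies, remain two. For close variants with no genome in common, I'll draw the network both ways and request isolates if a central edge depends on the choice.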